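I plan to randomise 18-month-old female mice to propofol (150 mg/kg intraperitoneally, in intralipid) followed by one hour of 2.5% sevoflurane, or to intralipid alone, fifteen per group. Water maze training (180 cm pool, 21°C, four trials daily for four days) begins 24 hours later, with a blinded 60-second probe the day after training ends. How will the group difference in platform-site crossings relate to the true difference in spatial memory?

A platform crossing requires both knowing where to search and swimming there, so the first concern is that anaesthesia could reduce crossings through slower swimming or more floating. Old mice also chill readily at 21°C. However, both groups meet the same water, and the probe is a single minute about five days after anaesthesia, long after sedation from either drug has ended. Crossings scale roughly with distance swum, so halving them by this route would require something like a halving of speed. That is unlikely in recovered animals and would be obvious in the tracking records.

A second concern is the coarseness of the count. Assuming a 10 cm platform and roughly 10 m of swimming, a random search of a 180 cm pool yields about 0.4 crossings. Aged controls given sixteen trials might manage roughly one to three. This leaves room to see a substantial deficit, but zeros will be common and near misses earn nothing. A true floor would arise only if controls barely learned, which their target-quadrant preference will reveal.

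Finally, training starts while the animals may still be recovering, so poorer probe performance could reflect weaker learning as well as faster forgetting. Either would leave a real deficit in memory for the location, so this limits the explanation without invalidating the comparison.

The difference in crossings should therefore follow the true difference in spatial memory in direction, with no strong reason to expect anaesthesia to manufacture a deficit through motor effects. It will be a noisy index, not a proportional measure, and a small impairment could be missed. Fewer crossings with similar swim speed, supported by less target-quadrant time or greater mean distance from the platform site, can reasonably be read as poorer spatial memory after anaesthesia.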